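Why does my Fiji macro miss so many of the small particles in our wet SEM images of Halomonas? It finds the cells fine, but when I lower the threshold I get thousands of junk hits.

Most likely your macro uses one global threshold. Cells are large and bright, but small particles in wet SEM are barely above the noise, so any cutoff low enough to catch them also catches noisy pixels. Detect them separately, by size as well as brightness.

Keep your current threshold to make a cell mask, and dilate it by a few pixels. On two 32-bit copies of the original, apply Gaussian blurs and subtract the more blurred from the less blurred. For particles about five pixels across, start with sigmas of 1.5 and 3. This suppresses both pixel noise and uneven background. Then run Find Maxima outside the mask, starting with a prominence around five times the standard deviation of an empty area in the filtered image.

Look at where any remaining junk falls. Hits around cells call for a wider mask, horizontal runs suggest scan noise, and convincing spots on a cell-free control suggest stain precipitate. If you keep Analyze Particles, check that its minimum size isn't in square microns when you meant pixels.

Tune against a few hand-counted images, then freeze the settings. If the particles are only one or two pixels wide, or you can't pick them out by eye, try higher magnification or a slower scan. If they're vesicles labeled only with Nanogold, they may carry too little metal to count, so try an osmium-based membrane counterstain (modified NCMIR) on one dish and see whether more appear.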